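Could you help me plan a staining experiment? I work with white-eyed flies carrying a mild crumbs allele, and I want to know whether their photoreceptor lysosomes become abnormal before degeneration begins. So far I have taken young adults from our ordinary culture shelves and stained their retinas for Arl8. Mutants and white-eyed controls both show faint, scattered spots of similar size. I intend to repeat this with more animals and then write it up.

A report that the lysosomes are normal could be a false negative, however many animals you add. This phenotype needs light, probably because rhodopsin turnover loads the degradative pathway. Shelves receiving a few hundred lux may be about tenfold too dim, even for unpigmented eyes.

Give both genotypes five days of 12 hours at 2,100–2,500 lux and 12 hours of darkness. Measure beside the vials, hold them at 25°C, and supply food containing carotenoids. This cycle leaves the mutant retina intact for ten days. Keep the nights, because continuous light makes controls form clusters too.

Dissect both groups about six hours after lights-on, and examine controls first. Their Arl8 compartments should line up near the rhabdomere bases. That pattern is reliable only with bright days, so your scattered spots already suggest underexposure. Once you see rows, verify intact mutant rhabdomeres with phalloidin and compare spot size and brightness.

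The settings come from a single allele and laboratory, and failure in dim light is inferred. Include some shelf-reared siblings to check it yourself.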